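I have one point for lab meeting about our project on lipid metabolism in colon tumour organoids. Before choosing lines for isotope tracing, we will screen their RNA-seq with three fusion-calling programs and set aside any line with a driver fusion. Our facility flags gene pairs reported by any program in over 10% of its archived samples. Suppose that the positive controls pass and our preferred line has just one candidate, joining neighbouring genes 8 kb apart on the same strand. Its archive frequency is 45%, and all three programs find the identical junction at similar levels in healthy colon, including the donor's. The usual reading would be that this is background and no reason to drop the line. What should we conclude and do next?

The reads behind this call most likely began with a polymerase running past the end of the upstream gene. With a neighbour only 8 kb away on the same strand, it can continue into that gene, and splicing then joins their exons. That RNA survives library preparation like any other, so three programs can correctly report the same junction without any DNA having been rearranged.

Could a small deletion in the tumour produce the same RNA? In principle it could, since some real drivers join close neighbours. But a tumour-specific deletion would not explain the identical junction in the donor's healthy colon, and one that drove the fusion's expression should raise it above the normal level. You see similar levels. An inherited variant peculiar to this donor fails too, because other people's colons make the transcript.

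The archive frequency could mislead if the facility mostly sequences tumours sharing a common driver, or if one noisy program inflates the count. Either would matter if 45% were your only evidence, but the healthy tissue comparison stands independently and holds for every program. Tumour cells carried into the donor's normal biopsy would not account for the unrelated healthy samples, and stray reads from your library should appear at much lower levels.

Following the RNA one step further, it might be translated, and its product might even affect lipid metabolism. At these levels, though, that would be part of ordinary colon biology, and your exclusion rule concerns drivers. The remaining possibility is a separate fusion that never reached the candidate list. No screen excludes that absolutely, but three programs and passing positive controls give you no particular reason to suspect one.

I am confident that the usual reading is right. At lab meeting, describe the candidate as a background transcript, most likely from read-through, and say that no driver fusion was detected. Keep your preferred line and go ahead with the isotope tracing, without further validation of this junction.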